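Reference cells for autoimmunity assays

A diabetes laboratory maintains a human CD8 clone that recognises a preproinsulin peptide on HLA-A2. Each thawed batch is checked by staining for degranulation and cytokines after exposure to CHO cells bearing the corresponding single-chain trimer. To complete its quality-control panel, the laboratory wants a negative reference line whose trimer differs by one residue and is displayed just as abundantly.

The customary choice is a known TCR hotspot mutation such as K66A, but a hotspot mapped with another peptide may only weaken recognition. This substitution can also leave fewer molecules on the surface, a loss that tethering does not reliably prevent.

A better starting point is glutamate in place of valine 152 of the mature heavy chain (V152E). Its track record is short, so each new TCR requires validation. Bank the line only if, at high expression matched to wild type, it elicits no more CD107a, IFN-γ or TNF than untransfected cells.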